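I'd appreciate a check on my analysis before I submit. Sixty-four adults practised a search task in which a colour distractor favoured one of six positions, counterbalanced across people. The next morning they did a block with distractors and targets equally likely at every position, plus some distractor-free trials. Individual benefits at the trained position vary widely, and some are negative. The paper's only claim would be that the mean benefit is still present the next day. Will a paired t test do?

Your claim is about the sample's mean on the second morning, and that makes the paired test appropriate.

These benefit scores become troublesome when they are correlated with another personal characteristic, such as sleep quality. A large benefit partly reflects strong capture by distractors, and its apparent reliability may depend on a few extreme participants. That kind of claim calls for adjustment using distractor-free trials and a reanalysis without bivariate outliers. Yours does not depend on who benefits most, and the spread you describe is already included in the standard error. Some negative values are expected whenever two noisy means are subtracted.

Go ahead as you intended. Take the next-morning block, apply your planned exclusions, and retain correct responses. For every participant, average the response times with the distractor at the trained position, then average those with it at the other five. Subtract the first average from the second.

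Look at a histogram of the differences as you would before any t test. Divide their standard deviation by 8, the square root of 64, to obtain the standard error. The mean difference divided by that standard error is t, on 63 degrees of freedom, and the 95% confidence interval extends 2.00 standard errors on either side of the mean. Update those numbers if anyone is excluded.

Run the same comparison on errors to make sure that faster responses were not simply less careful. Then report the two condition means, their difference, its interval and the test. The distractor-free mean can go in the descriptive table.

An interval wholly above zero supports your statement that the benefit is present the next day. If it includes zero, describe the range of benefits that remains compatible with the data.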